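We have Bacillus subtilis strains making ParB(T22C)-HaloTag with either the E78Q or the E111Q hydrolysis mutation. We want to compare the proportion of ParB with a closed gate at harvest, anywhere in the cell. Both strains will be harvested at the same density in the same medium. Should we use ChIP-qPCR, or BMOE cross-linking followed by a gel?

Growth differences might worry a reviewer, but your matched harvests address that. A snapshot like this misleads when it stands in for a process, because slow departure inflates the count and fast departure shrinks it. Touching sister astrocytes, for instance, exaggerate late cell division, probably because old pairs stay together.

Similarly, normal ParB(T22C) barely cross-links in cells, apparently being mostly open, while E78Q closes largely without parS. Loading therefore has to be measured directly. But you aren't inferring loading. You want the closed proportion itself, on or off DNA, and ChIP cannot tell you that.

Choose cross-linking. Give chilled cells 0.5 mM BMOE for 15 minutes on ice, quench, label the HaloTag and run SDS-PAGE. Then divide all dimer bands by total ParB signal for each strain.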